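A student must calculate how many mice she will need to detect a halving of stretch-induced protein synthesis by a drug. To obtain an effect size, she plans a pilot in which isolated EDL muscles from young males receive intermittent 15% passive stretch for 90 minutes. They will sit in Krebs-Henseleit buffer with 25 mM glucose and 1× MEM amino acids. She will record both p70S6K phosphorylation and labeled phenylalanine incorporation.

**What threatens her calculation?**

Stretch does not detectably increase synthesis in this buffer, despite the supplements. She would be calculating how to detect half of an effect that she cannot measure.

**Would a strong phosphorylation response validate the pilot?**

No. That signal rises both in buffer and in high-glucose DMEM, whereas synthesis rises detectably only in DMEM.

**How should she obtain her numbers?**

She should pilot in warm, oxygenated high-glucose DMEM, changed every 30 minutes, and base the calculation on the mean and spread of stretched-minus-resting incorporation. The main study should use DMEM too.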